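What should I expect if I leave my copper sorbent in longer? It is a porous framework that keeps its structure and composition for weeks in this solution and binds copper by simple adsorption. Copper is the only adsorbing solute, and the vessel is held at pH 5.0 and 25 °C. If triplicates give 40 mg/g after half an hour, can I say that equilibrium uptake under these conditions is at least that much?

The natural move is to treat the early value as a floor, and here that is right. It can fail with frameworks that are unstable in copper solution, such as ZIF-8, which can bind copper and then lose some. Experience differs from lab to lab, so those need checking over time.

Your solid stays intact and simply adsorbs one solute at fixed pH and temperature. Expect uptake to rise or stay level. Report 40 mg/g at 30 minutes as a lower bound on equilibrium uptake.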